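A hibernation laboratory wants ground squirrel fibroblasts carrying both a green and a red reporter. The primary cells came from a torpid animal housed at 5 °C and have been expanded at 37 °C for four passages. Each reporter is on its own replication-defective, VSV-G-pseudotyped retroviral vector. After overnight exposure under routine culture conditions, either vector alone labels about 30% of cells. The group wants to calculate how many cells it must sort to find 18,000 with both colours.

The fraction of cells that a retroviral vector labels reflects both its dose and how well it functions at the temperature of exposure. In cultures kept near 26 °C, that fraction is depressed, and it pays to infect overnight at 37 °C before calculating a scale. These fibroblasts already grow at 37 °C, whatever the donor's temperature was. The measured fraction therefore carries no cold penalty and can be used directly.

Let p be the probability that a cell acquires one reporter. If infections are independent, a fraction p of green cells also become red, giving p² double positives. Among N cells, the expected number is Np². A target of M cells thus requires N = M/p².

Here p² = 0.09, so N = 18,000/0.09 = 200,000 cells, with extra allowed for sorting losses. Infect in the routine incubator at biosafety level 2, keeping each vector at its previous concentration. Since independence is an assumption, check the double-positive fraction in a small sample before sorting the rest.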